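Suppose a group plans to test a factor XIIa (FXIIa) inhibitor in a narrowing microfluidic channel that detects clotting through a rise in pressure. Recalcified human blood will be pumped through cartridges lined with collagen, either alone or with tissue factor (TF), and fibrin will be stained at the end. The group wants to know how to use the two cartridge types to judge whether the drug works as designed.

Pressure rises as platelets and fibrin obstruct the channel. Fibrin depends on thrombin, whose production can be driven by both TF and FXIIa. An on-target drug therefore leaves the TF cartridge unchanged only if FXIIa contributes negligibly there, which the presence of TF does not guarantee.

On flat spots under recalcified human blood at 1,000 s⁻¹, corn trypsin inhibitor (CTI), an FXIIa blocker, eliminates more fibrin from collagen/TF than from barely clotting collagen. Not all laboratories see this, and its extension to narrowing channels or pressure readings is unproven.

The contribution must therefore be measured. Begin with 50 µg/mL collagen I, with or without a 500 pM TF overlay. Collect about three donors' blood with and without 40 µg/mL CTI and run duplicates. For each cartridge type, calculate D = untreated fibrin − CTI fibrin. Check that D is larger with TF, beyond duplicate variation, and see whether pressure follows fibrin.

Unless this check points the other way, use the TF cartridge as a primary efficacy test, adding the drug at collection and reading fibrin alongside pressure.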